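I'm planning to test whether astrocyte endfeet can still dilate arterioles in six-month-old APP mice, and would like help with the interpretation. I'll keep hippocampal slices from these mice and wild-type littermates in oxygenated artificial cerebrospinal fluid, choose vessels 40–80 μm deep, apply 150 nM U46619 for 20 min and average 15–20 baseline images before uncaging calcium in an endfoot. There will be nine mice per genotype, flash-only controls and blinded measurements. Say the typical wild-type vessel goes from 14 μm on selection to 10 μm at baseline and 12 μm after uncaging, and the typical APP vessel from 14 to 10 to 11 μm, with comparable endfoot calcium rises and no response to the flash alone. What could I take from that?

I start with what this preparation assumes. Slice arterioles have no pressure or flow, so U46619 supplies their tone, and the method was established on healthy vessels that constrict predictably. APP vessels might respond differently to the same dose, leaving them with more or less room to dilate. To explain a twofold difference in response, I would expect a substantial mismatch in pre-constriction. Here both genotypes go from 14 to 10 μm, a narrowing of about 29%, so the measurements answer that worry. Both have the same 4 μm to recover, and the groups share a denominator.

The method also uses the vessel as a reporter of endfoot output, which assumes that the wall can relax normally. I am less sure of that in APP tissue, because soluble amyloid can impair vascular reactivity even before heavy deposits form. Normal constriction shows that the muscle works, but does not establish normal sensitivity to dilators. This limits where I can place a deficit, although it would not make the deficit an artefact. Meanwhile, the comparable calcium rises argue against weaker uncaging, and the silent flash controls argue against an effect of light alone.

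I would take it that raising endfoot calcium still dilates arterioles in six-month-old APP mice, but about half as much as in wild types. The responses are 10% versus 20% of baseline diameter, or recovery of a quarter versus a half of the induced constriction. Provided that holds across animals, it is a real impairment at matched tone, most likely downstream of the calcium rise. If you later want to separate reduced endfoot output from reduced vessel responsiveness, compare responses to a direct dilator such as modestly raised potassium.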